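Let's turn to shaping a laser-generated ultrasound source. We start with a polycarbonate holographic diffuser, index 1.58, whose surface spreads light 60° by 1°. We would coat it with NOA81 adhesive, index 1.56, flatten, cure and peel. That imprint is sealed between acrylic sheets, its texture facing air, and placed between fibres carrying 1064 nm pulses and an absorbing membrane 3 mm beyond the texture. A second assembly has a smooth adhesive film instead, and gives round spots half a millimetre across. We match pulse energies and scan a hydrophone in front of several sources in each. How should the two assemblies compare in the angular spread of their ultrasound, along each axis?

A surface diffuser works through the slopes of its relief and the index step between that relief and air. The copy must preserve both. Casting turns hills into valleys, reversing the slopes, but a random diffuser has essentially symmetric slope statistics, so the inverse spreads light into the same envelope. The index step falls from 0.58 to 0.56, or about 3%, giving roughly 58° by 1°. Losing the effect would require something close to index matching, such as glue flooding the texture, and here the texture faces air. The flat acrylic sheets do not alter the final angles in air.

Over 3 mm, that fan spreads light across about 3.3 mm, while the 1° spread adds only about 0.05 mm. Combined with the original spot, the source should be roughly 3.5 mm by 0.5 mm, compared with a 0.5 mm disc for the smooth film.

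The membrane converts this footprint into sound almost simultaneously across its area. Acoustic spread is therefore set by diffraction from the footprint, and a longer source gives a narrower beam. At an illustrative 5 MHz, the wavelength in water is 0.3 mm, so a 0.5 mm dimension gives a full width at half pressure of roughly 40–50°, and 3.5 mm gives roughly 6°. Scanning too close could obscure those angles, since the long dimension has a near field of roughly 10 mm at that frequency, increasing in proportion to frequency. Measuring at several greater distances avoids this.

The smooth assembly should emit broadly and equally along both axes. The imprint assembly should be several times narrower along the axis in which the light was spread by 60°, and about as broad as the smooth one along the 1° axis. Its pressure near the membrane will be lower because the same energy covers more area, so each angular profile should be normalized to its own peak.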